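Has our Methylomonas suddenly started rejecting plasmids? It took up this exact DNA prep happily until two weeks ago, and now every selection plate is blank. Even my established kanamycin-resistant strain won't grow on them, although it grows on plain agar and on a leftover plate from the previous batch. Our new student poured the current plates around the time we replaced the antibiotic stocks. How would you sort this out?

It's almost certainly the new plates. Your resistant strain fails on them but grows on the old batch, so there's no reason to blame the cells or DNA.

My best bet is too much kanamycin, from a stock or dilution error. Next is the wrong antibiotic, through a mislabelled or mistaken tube. Less likely is a fault in the base medium, such as missing copper or trace elements or the wrong pH, which is ruled out if your plain agar came from the same batch.

Go through the weighing and volumes with your student, and check the bottle label. A 50 mg/ml stock needs 1 ml per litre for 50 µg/ml. Then split one batch of medium three ways, adding no antibiotic, the suspect stock, or freshly made kanamycin at your usual concentration once the agar has cooled to about 55 °C. Streak resistant and wild-type cells on each.

If only the suspect stock kills the resistant strain, replace it. If both stocks work, the error was in that pour. If even the plain plates fail, remake the medium, and if only the two antibiotic sets fail, recheck the recipe and borrow another lab's kanamycin.

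For an overnight clue, streak kanamycin-resistant E. coli on LB made with each stock. Meanwhile, set aside the current plates, and repeat the transformation once a new batch passes.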